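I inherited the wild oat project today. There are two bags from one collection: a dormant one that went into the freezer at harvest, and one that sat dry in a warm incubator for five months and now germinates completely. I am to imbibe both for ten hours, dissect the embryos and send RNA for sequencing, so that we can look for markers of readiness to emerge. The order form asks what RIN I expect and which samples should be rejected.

I need two forecasts. Months of dry warmth can cost about two RIN units even in seeds that all germinate, and I cannot count on ten hours in water to reverse that. If the dormant embryos give 8.5, I should expect roughly 6.5 from the others. That estimate is borrowed from red rice, so I will pilot both bags together. Rejecting everything below 7 could eliminate my whole treatment, so I will request acceptance near 6 and one tolerant library method. RIN will track dormancy, which means adjusting for it could erase my markers.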